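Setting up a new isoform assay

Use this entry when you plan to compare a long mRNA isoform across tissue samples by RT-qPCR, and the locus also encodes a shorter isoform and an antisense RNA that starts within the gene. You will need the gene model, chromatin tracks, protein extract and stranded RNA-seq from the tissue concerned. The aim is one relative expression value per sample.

1. Mark the short isoform's last exon and the antisense promoter, using open chromatin, H3K4me3 and H3K27ac for the latter. These landmarks govern primer placement.
2. Above all, search beside that promoter for a sense exon that splices to later host exons and receives nothing from earlier ones. It marks a separate RNA sharing the long isoform's 3′ junctions, which even junction-spanning primers would count. This is known only from Trdn in mouse heart, so each new locus needs its own inspection.
3. If you see it, run a western blot, because shared exons can give signal with no detectable long protein.
4. Next try primers in host exons on opposite sides of the promoter, choosing a downstream exon the short isoform lacks. Neither unwanted RNA should hold both sites. Moving both primers upstream might count RNAs that stop early.
5. Compare a sample making long protein with one containing the internal RNA but lacking that protein, since design alone doesn't validate the pair.
6. Adopt the new pair if it passes. If step 2 finds nothing at good depth, use ordinary distal primers.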